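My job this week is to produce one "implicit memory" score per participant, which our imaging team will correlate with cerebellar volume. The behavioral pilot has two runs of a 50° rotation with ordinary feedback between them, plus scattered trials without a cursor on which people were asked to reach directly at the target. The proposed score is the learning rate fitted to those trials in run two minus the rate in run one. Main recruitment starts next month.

The anatomy will only be interpretable if this score measures recalibration. The change on those scattered trials is approximately Δimplicit + λ × Δaim, where λ is the share of strategy people fail to drop. Recalled aiming peaks early in run two, just where the fitted rate is most sensitive. We could end up mapping strategy recall or poor switching. I can't estimate λ from these files, so I'll ask for a revised task.

I want an aim report before every reach in both runs, and I'll fit hand angle minus reported aim. About ten no-feedback cycles, aimed straight and preceded by equal pauses, will provide a check after each run. Washout must last at least as many cycles as learning, with no rebound after a one-minute rest.

Negative scores need care too, because ordinary feedback suppresses later adaptation by a few degrees. I'll request a first-exposure control with matched ordinary practice before calling any reduction memory. Since leakage is only inferred, I'll also pilot a clamped version and see whether the measures agree.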